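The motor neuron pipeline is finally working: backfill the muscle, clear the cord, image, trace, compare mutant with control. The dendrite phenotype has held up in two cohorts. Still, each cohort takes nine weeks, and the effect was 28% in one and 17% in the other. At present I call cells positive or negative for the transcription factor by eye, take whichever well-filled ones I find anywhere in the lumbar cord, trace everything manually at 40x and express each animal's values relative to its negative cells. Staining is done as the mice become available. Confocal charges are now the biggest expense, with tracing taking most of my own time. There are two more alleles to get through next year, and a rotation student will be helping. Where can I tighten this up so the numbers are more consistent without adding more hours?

I'd standardize cell selection and drop the normalization first. Dividing by a few negative cells adds noise, and hides part of the effect if they also change, as cells that look negative may express enough of the factor to depend on it. That said, 28% versus 17% could easily be ordinary sampling variation.

1. Reanalyze both cohorts using raw values, with positive and negative cells separate, animal as the replicate and cohort as a block. If the gap narrows, the denominator was contributing. Check whether the negative cells also shift in mutants.

2. Fix the segments, motor pool and fill criteria, then sample systematically, perhaps six to eight cells per class per animal. Separate likely gamma motor neurons, whose arbors differ.

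3. Store fixed cords in PBS with 0.02% azide at 4°C, once you know the tracer and epitope keep. Stain in genotype-balanced batches with one antibody lot.

4. Measure nuclear intensity against local background and apply a preset cutoff, since deep cells can look falsely negative. Keep the intensities too, and compare with null tissue, if available, to spot weak expression.

5. Screen at low power and try 20x for tracing stacks, which needs about a quarter as many tiles. Compare ten cells at both magnifications, keeping 40x if you lose thin branches.

6. Trace semiautomatically in Fiji's SNT, blind to genotype.

Have the student retrace ten old cells to check agreement, then split the work so you each handle both genotypes. If breeding allows, run the two alleles together, each with littermate controls.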